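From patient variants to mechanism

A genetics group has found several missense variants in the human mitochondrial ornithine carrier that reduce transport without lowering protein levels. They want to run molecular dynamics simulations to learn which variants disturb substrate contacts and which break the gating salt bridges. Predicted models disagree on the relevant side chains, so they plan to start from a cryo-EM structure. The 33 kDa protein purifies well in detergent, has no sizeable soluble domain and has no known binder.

Such simulations need reliable starting side chains, which require a rigidly attached alignment marker. The customary BRIL fusion can bend at its junctions, leaving the carrier too blurred to build.

The group should first try borrowing the nanobody epitope between helices 4 and 5 of uncoupling protein 1. Their own loop must be of similar length, poorly conserved and tolerant of mutation, and it should carry none of the variants. Guided by superposition, they replace about 20 residues, joining at matching backbone positions in helical register without linkers. Nearby residues that support the loop or contact the nanobody are changed to match the donor.

The nanobody receives TC-Nb4's Fab-contacting framework residues so that it binds NabFab, a universal anti-nanobody Fab. Chimera, nanobody, NabFab and the elbow-stiffening anti-Fab nanobody must coelute before freezing.

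Because the approach is established for only one carrier, they should verify expression, transport and detail in the carrier's helices. Before simulating, they must restore the native loop by modelling and treat its conformation as unknown.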